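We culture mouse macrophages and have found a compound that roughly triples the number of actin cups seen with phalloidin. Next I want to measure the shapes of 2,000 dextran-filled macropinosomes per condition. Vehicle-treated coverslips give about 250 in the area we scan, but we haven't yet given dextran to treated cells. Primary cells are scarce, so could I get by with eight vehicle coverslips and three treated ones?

Plate eight for each condition for now, because 2,000 divided by 250 is the only estimate you have that rests on vesicles.

Your threefold effect belongs to an earlier stage. A fixed image contains more cups if they form more often, but also if each takes longer to resolve. Vesicle output depends on how many form and what fraction seal. Intact Hydra illustrates the gap, since 50 µM gadolinium chloride markedly raises cup numbers there with no detectable rise in filled macropinosomes after a 20-minute dextran pulse. That evidence is limited, and your compound may well raise both in macrophages. If it does not, three coverslips will yield only about 750 vesicles.

To find out, pulse vehicle and treated cells with dextran in parallel, wash thoroughly, and count filled vesicles over equal areas. Repeat with at least three independent cell preparations, treating coverslips as nested within them. A pH-insensitive dextran prevents altered acidification from hiding vesicles. If uptake rises, divide 2,000 by the measured treated yield, and confirm that yield in your first full batch.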